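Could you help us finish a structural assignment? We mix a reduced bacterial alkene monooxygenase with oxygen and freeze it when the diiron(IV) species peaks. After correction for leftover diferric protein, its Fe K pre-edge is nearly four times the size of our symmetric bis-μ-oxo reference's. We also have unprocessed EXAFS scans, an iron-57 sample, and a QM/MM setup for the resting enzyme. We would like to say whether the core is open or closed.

Put your effort into the EXAFS scans and the iron-57 sample, because they can distinguish the structures. Your pre-edge shows that at least one iron has strongly lost inversion symmetry. A terminal oxo would do that, but so would two bridges sitting much nearer one iron. Either mixes 4p character into the 3d orbitals, and either can account for a roughly fourfold gain.

First, use your QM/MM setup to prepare three families: even closed cores, lopsided closed cores, and open cores. Within each, change the protonation of terminal ligands and their hydrogen-bond partners, as these affect the predicted intensity.

Next, fit the Fe–Fe distance, accounting for the diferric fraction, and compare it with each geometry. Something near 2.8–3.0 Å points toward closure, while 3.2 Å or longer points toward opening.

Then record the Mössbauer spectrum and remove the diferric contribution. Simulate every candidate from its two computed isomer shifts, which are good to roughly 0.1 mm/s. Take the quadrupole splitting from your measurement, since theory predicts it less well. Expect an intense closed core to separate the shifts by many tenths of a mm/s, and an open core by a few tenths at most. A lone sharp doublet would weigh against the lopsided core. A pair would not establish it, since open cores can have unlike irons too.

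Finally, calculate the pre-edges and compare their profiles, their centroids, Σ(fE)/Σf, and their areas, kΣf. Here f is oscillator strength and E is transition energy. Fit k and an energy correction using known compounds handled the same way, and give areas a margin of 10% or more.

Name a structure only if one candidate passes everything. Otherwise, report both possibilities. Evidence for such intense closed cores is limited to one computed model, so let calculations on your own site replace my approximate ranges.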